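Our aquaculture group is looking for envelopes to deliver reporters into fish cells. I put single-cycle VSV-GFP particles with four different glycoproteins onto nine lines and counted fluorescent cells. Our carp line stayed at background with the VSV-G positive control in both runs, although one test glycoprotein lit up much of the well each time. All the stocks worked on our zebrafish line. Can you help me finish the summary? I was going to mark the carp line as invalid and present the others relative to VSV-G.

The carp cells repeatedly turned green with a test glycoprotein on the same core. They can therefore report entry, and their problem with VSV-G probably lies at entry itself. Keep them, along with any line where any envelope reproducibly beats dose-matched envelope-free particles. Confirm that lone carp positive with a blocking antibody or receptor knockdown.

Skip the division by VSV-G, which inflates results wherever VSV-G enters poorly. Instead, compare each stock's background-corrected, unsaturated titre with its own titre on equal numbers of zebrafish cells, presenting VSV-G as one of four envelopes.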